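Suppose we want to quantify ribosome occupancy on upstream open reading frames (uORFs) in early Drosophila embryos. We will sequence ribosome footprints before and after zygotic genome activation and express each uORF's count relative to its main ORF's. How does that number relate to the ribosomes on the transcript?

The usual 27–36 nt selection misses any ribosomes leaving smaller footprints. If it retains fractions u of uORF footprints and m of main ORF footprints, then

narrow ratio = all-footprint ratio × u/m.

Arabidopsis and maize have 21–25 nt footprints, usually a minor share that varies by lab. These can concentrate near starts, probably putting u below m, though possibly barely. For flies, that is grounds for testing.

Dividing the 27–36 nt ratio by the all-footprint ratio, using raw in-frame counts, gives u/m. We will therefore collect about 20–38 nt from three replicates per stage and calculate both.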